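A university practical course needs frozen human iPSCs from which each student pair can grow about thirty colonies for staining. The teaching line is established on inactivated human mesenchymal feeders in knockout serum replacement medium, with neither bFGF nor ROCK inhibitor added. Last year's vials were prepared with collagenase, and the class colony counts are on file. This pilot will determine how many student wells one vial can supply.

Allocation will rest on a new comparison of harvests. Last year's counts may understate capacity, because in this culture system frozen single cells can produce more colonies than clumps despite low survival per cell.

Matched wells will be harvested with collagenase or dissociated in Accutase at 37°C. The single cells will be diluted, strained, counted and pelleted at 200 × g for five minutes. Both preparations will be frozen in standard DMSO medium at one well per vial, then thawed onto fresh mesenchymal feeders in triplicate at one-twelfth of a vial per well. No feed will contain added bFGF, since it reduces single-cell recovery on these feeders.

Around day 12, we will count alkaline phosphatase-positive colonies with undifferentiated morphology. Colonies per vial will equal twelve times the mean, and student wells per vial will equal that yield divided by thirty, rounded down.

No fold improvement will be assumed, as supporting evidence is scant. The higher-yielding preparation will be adopted after marker and karyotype checks, since dissociation can select abnormal cells.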